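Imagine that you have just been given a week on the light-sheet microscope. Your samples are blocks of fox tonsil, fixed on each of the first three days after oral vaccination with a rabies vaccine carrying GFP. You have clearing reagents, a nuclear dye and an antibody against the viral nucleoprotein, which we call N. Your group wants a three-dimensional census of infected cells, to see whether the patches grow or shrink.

Now, which cells belong in your census? Every cell with convincing cytoplasmic N does, whether it glows green or not.

On day 1 you could get away with counting green, because the markers coincide. By days 2 and 3, N has piled up, and some brightly stained cells have no visible GFP. We think the inclusions holding N outlast the soluble reporter. So a patch could appear to shrink with all its cells still there. Would insisting on both colours be safer? It would discard exactly the same cells, and imaging a bigger volume won't bring them back.

Here is how you proceed. First, sample blocks systematically and keep their surface epithelium. Second, stain nuclei, and label N with a red or far-red secondary. Check that the antibody reaches the centre and that GFP survives clearing. Third, find your patches in the N overview, because hunting for green would bias the census before you began. Fourth, image the channels sequentially, finely enough to resolve inclusions. Fifth, count nucleated cells above an N threshold taken from unvaccinated and secondary-only controls.

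Only then do you read GFP. For each fox and day, list cells with both signals, N alone and GFP alone. Those with N alone should contain inclusions, so flag debris or staining restricted to phagosomes. For GFP alone, consider autofluorescence or poor antibody access.

Finally, divide all your N-positive cells by all the volume you searched, empty stretches included. Plot that over time beside the green-cell density and the share of N-positive cells missing GFP. I can't give you that share, because the evidence is sparse and descriptive. You must measure it. And remember that N lingers, so your census alone cannot tell you which cells are still making virus.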